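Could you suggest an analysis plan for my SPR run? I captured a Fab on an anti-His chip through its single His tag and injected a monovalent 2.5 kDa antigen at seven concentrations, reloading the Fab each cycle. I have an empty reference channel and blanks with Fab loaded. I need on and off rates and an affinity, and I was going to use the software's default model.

Look at the curves before accepting that default. Antigen binding can apparently release Fab held by one His tag. Your blanks contain no antigen, so they correct only ordinary leakage. With a Fab about twenty times heavier than your antigen, an extra 1% loss erases about a fifth of the maximum signal.

1. Subtract the reference and the blanks. Look for association that peaks and sags, or dissociation that ends below baseline, worsening with concentration. Inspect the reference trace too, since binding there can look similar.

2. If neither symptom appears, use the global 1:1 fit. If either does and the reference is clean, export the curves and fit the phases separately. The global model would misread the early plateau and, by forcing decay to zero, probably overestimate kd.

3. Cut each association curve at its plateau, before any decline, and fit R = Req × (1 − exp(−kobs × t)).

4. Fit kobs = ka × C + intercept, with C in molar units. The slope is ka.

5. Fit dissociation to R = A × exp(−kd × t) + offset, timing from the end of injection. Leave the offset free to go negative, because departed Fab lowers the baseline.

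6. Calculate KD = kd/ka. If the rates are too fast to resolve, fit the plateaus before any decline to Req = Rmax × C/(KD + C) and report KD alone.

7. Confirm that kobs is linear in C, that the intercept is compatible with kd, and that kd does not climb with concentration. Refit with shifted windows and without the top concentration.

The mechanism is unproven and this workaround lacks independent validation, so some bias may remain. If estimates move or residuals curve, repeat with a firmer attachment, such as biotin capture. Report your exclusions, antibody format and capture method, and measure the format your assay will use, since format and capture can both change affinity.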